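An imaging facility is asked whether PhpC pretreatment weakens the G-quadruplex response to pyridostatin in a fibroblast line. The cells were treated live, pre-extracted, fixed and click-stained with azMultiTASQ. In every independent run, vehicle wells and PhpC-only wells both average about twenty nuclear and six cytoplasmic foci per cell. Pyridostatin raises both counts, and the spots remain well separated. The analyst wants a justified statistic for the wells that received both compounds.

Compare the combination directly with pyridostatin alone, separately for each compartment. The justification follows from what makes up a count.

Let V be the mean with vehicle and P the mean with PhpC. Pyridostatin adds a foci to the first background and b to the second, giving L = V + a and PL = P + b. Suppression means that b is less than a. Subtraction gives PL − L = (P − V) + (b − a).

The first bracket causes trouble when PhpC itself raises counts, which it can do with this staining, particularly in the cytoplasm. A positive P − V can then cancel a negative b − a. In these fibroblasts, however, the two backgrounds match in both compartments in every run. The first bracket vanishes, leaving PL − L = b − a, exactly the quantity wanted.

The analyst should therefore calculate PL/L from each run's means and test its logarithm against zero across runs. A ratio reliably below one shows that PhpC weakens the response.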